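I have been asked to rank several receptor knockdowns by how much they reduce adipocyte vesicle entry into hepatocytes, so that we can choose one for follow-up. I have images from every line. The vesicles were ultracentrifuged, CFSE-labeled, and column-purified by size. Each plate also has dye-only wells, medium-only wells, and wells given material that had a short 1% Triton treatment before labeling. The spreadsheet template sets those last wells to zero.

My ranking depends on what is glowing. Those Triton wells could be almost as bright as untreated wells, however clean the other controls look, so zeroing on them might leave me ranking noise. I will first calculate 100 × (treated − dye-only) / (untreated − dye-only). I also need particle counts, fluorescence readings, and electron micrographs of both eluates, since resistant vesicles and labeled aggregates can each make puncta. Evidence on which predominates is lacking. If the residual stays near 100, I can rank effects on CFSE-labeled material, but my winner might be an aggregate receptor.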